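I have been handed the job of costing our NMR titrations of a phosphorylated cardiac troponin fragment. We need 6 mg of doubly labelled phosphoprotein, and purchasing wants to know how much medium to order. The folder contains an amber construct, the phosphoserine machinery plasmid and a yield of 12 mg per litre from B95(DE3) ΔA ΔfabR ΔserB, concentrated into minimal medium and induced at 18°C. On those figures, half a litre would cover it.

I cannot order against that yield, because it counts every full-length chain. This host has no release factor 1, so near-cognate tRNAs can read the amber codon and insert ordinary residues. After dense, cold expression, as little as a tenth might carry phosphate. A fluorescent reporter would mislead me in the same way. I need to cost a dilute, warm culture grown entirely in complete labelled medium, which also provides the serine these cells require.

1. I will pick about ten fresh cotransformants into 25 mL of buffered, glucose-rich, non-inducing medium with 50 µg/mL ampicillin and 14 µg/mL chloramphenicol, and grow them overnight at 37°C to OD600 3–8.
2. For a pilot, I will put 1 mL into each 100 mL of unlabelled Celtone complete, shaking in 500 mL baffled flasks at 37°C and 200 rpm.
3. At OD600 0.6–0.8, without concentrating anything, I will add 1 mM IPTG and express at 25, 30 and 37°C, sampling after several hours and overnight.
4. I will run purified samples on Phos-tag beside an unphosphorylated control. The phosphorylated fraction is shifted intensity divided by shifted plus unshifted intensity. That fraction decides the conditions, with yield second. I expect to choose 37°C unless solubility suffers.
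5. I will calculate volume as required mass ÷ (purified yield per litre × phosphorylated fraction × recovery from further separation). With placeholder values, 6 ÷ (10 × 0.8 × 0.75) gives one litre.
6. I will recheck the labelled batch by Phos-tag and mass spectrometry. Serine, 80 Da lighter, suggests dephosphorylation. Another residue, such as glutamine, means misreading, which phosphatase inhibitors cannot prevent.

I should allow for 10–20% unmodified protein and possibly ion exchange. That expectation rests on one reporter site, so my pilot must set the order. If the fragment needs cold expression, I will consider an RF1-containing ΔserB host, provided truncated products separate easily.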